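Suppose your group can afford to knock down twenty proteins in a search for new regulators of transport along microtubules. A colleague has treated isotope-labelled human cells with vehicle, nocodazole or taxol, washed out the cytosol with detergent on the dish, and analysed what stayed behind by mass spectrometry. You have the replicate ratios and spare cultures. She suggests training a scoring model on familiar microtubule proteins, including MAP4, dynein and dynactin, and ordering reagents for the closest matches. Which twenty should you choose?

Separate the proteins that fall with nocodazole from those that rise, and keep dynein and its partners out of any training set meant to represent microtubule loss.

Why exclude a famous motor? The dish also retains nuclei, and each change in your table is the gain on such structures minus the loss from microtubules. As tubulin disappears, dynein, dynactin, BICD2 and LIS1 can increase, apparently by gathering on the nuclear envelope. Train on them and you may spend your budget on proteins that move to the nucleus.

Start by auditing the samples. Nocodazole should have been titrated by tubulin staining from 6 µM for an hour, with taxol at 6 µM for 30 minutes. Extraction should have lasted five minutes at 4°C in 100 mM PIPES pH 6.9, 5 mM MgCl2, 1 mM EGTA, 30% glycerol and 0.1% each of NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol. Check that the residues were dissolved in 8 M urea and mixed equally, and that nocodazole lowered tubulin along with EML4 or MAP4.

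Next, calculate normalised log2(drug/vehicle) across replicates and put the strongest nocodazole losses first. Test sliding windows of ten proteins for enrichment in microtubule annotations, cutting where ten consecutive windows show none. Draw your candidates from above that line. A modest taxol gain is welcome but optional, since taxol displaces real binders such as MAP4 and EB3.

Keep the risers as a second list, especially complexes that move together. They may still bind microtubules, as may unchanged proteins, because weak binders wash out.

Before ordering, image candidates with and without nocodazole, in intact and extracted cells, checking risers at the nuclear rim. Include dynein, because the fractionation evidence rests on one human line and its partners' movement is partly inferred. Then choose twenty whose loss you can trace to microtubules.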